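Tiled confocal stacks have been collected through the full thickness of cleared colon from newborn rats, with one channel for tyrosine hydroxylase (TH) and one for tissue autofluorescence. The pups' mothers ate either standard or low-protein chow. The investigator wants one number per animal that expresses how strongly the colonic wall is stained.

Let the muscle with its myenteric plexus contribute signal M in volume m, and the submucosa S in volume s. The desired mean is (M + S)/(m + s).

Peeling during handling, barely visible in images, leaves S/s, which is probably lower. Adhering mesenteric bundles add much signal in little volume, raising the mean.

The ratio therefore compares animals only when it covers the same anatomy. Hence, inspect 3D surface reconstructions for absent muscle, select wall with both plexuses complete, and excise incoming bundles with TH showing. Then divide, omitting mucosa and lumen. This argument gives no magnitudes, so measure without trimming too.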